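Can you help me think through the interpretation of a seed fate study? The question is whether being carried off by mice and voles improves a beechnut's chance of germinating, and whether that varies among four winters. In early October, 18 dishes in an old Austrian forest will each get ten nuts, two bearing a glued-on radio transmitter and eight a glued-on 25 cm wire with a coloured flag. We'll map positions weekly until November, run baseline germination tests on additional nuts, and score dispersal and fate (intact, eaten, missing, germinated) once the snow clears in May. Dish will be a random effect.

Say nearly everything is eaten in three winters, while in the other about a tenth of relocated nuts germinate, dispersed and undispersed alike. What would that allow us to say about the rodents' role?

I'll start with how many informative nuts survive. Each winter has 180, of which 36 carry transmitters. If roughly 120 are relocated in the good winter, a tenth gives about 12 germinants. With an even split, that is six of 60 in each group, and the difference is uncertain by roughly 11 percentage points either way, before allowing for clustering by dish. A doubling or halving of success could hide there. The other winters leave almost no germinants to compare.

Could the tags damage nuts and conceal a benefit? Glue leaves the shell unpierced, and both groups carry tags, so a modest penalty should lower both rates while preserving their ratio. To erase a twofold benefit, tagging would have to halve success specifically among moved nuts, or stop nearly all germination. Neither seems likely when tagged nuts do germinate and the main loss is consumption.

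Missing nuts could matter more. If roughly 60 are missing and a tenth of those germinate in unseen caches, I gain six seedlings, but the dispersed rate stays at a tenth. To double that rate, about 30% of the missing nuts would have to germinate. I doubt that, since many will have been eaten or taken into deep burrows, and the radio-tagged nuts offer a small check.

I would conclude that the rodents acted mainly as seed predators, assuming the remains show their tooth marks, and that being carried off gave no detectable germination advantage. What varied among winters was the chance of escaping consumption. Satiation by a heavy seed crop or low rodent numbers could explain the good winter, but choosing between them needs seedfall and abundance data. I couldn't claim that dispersal has exactly no effect, or that its effect is constant across winters, and any benefit to seedling survival after May remains unmeasured.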